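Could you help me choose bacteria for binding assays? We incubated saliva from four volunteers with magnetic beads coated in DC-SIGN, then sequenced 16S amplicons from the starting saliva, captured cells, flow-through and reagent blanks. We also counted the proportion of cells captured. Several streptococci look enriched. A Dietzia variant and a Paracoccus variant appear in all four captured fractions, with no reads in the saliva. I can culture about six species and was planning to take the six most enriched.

Save places for Dietzia and Paracoccus, which an enrichment ranking would miss. Beads can concentrate cells too rare to detect in saliva. Even cells introduced from skin or water may have been captured because they bind.

1. Rank the taxa well measured in saliva by f × p / u, averaged across volunteers. Here f is the proportion of cells captured, and p and u are relative abundances in the captured and starting material.
2. List your two recurring variants separately, unscored. Any pseudocount replacing their zeros would determine their rank.
3. Demote either if it reaches similar levels in blanks or in flow-through of matched cell number.
4. Culture candidates from both lists, including each species that a chosen variant matches.
5. Measure binding of soluble DC-SIGN by flow cytometry over a titration, with unstained and detection-antibody-only controls. Require inhibition by mannan and, separately, by 10 mM EGTA. This also exposes organisms that merely stuck to beads.

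If either passes, report it as a binder detected only after capture. Calling it an oral resident needs independent evidence, such as targeted qPCR on the original saliva.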